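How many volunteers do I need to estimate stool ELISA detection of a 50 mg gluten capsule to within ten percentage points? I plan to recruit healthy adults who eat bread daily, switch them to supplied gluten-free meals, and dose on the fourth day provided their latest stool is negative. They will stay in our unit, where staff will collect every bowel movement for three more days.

Missed samples normally force you to over-recruit, but residential collection takes care of that. Before counting heads, notice that your test exposure comes soon after a much larger habitual one. When the remains of an earlier exposure emerge only now and then, people can pass a screen and still turn positive with nothing new added. That is a bias, which replication won't shrink. Here the bread would add to the capsule's tally, giving you a precise overestimate.

After grams of gluten, stool peptides can return a week or more later despite several negative days, possibly because they are retained or unevenly distributed. The levels resemble those from 50 mg, so your entry test doesn't establish washout, and none of your positives could be confidently attributed to the capsule.

About 100 people gives your precision at 95% confidence for a rate near one half, but fix the run-in first. Budget for more than a week of gluten-free meals plus negative stools, with two weeks a conservative, untested choice. Then recruit an additional undosed group, screened and sampled identically, to estimate whatever carryover remains.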